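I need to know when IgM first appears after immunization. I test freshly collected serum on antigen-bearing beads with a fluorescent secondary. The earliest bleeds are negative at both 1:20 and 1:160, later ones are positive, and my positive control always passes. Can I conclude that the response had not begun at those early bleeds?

You cannot conclude that yet. Complement in fresh serum can suppress bead signals two- to tenfold, hiding weak responses while strong controls pass. Dilution may rescue abundant IgG, but scarce IgM can stay invisible. Heat undiluted serum at 56°C for 30 minutes, then test at 1:20. Set the cutoff at the mean plus three standard deviations of about 25 negatives heated identically. Reports from other laboratories are mixed, so run unheated aliquots alongside, and adopt heating for all bleeds only if it better separates weak positives from negatives.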